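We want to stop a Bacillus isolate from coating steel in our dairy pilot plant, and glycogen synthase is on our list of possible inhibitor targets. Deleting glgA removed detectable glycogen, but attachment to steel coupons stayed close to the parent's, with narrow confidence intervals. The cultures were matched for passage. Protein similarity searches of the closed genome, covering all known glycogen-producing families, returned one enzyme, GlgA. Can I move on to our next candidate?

Product can fall while a behavior persists either because the enzyme is dispensable or because a paralog making little product controls that behavior. The latter happens in Acinetobacter baumannii, where the polyphosphate kinase PPK1B supplies much of the polyphosphate but PPK1A supports biofilm. Results on that split are mixed across labs, so check any duplicated enzyme by testing each mutant.

Your search found just one enzyme for the reaction, so your deletion already covers the family. Record glycogen synthase as dispensable for steel attachment under these conditions, and move on.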